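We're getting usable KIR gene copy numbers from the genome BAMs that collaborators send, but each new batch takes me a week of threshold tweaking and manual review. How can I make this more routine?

I'd put every batch through one fixed pipeline and let a model set the copy number boundaries, so you only review the uncertain samples. Much of the tweaking probably compensates for differences in collaborators' alignments and libraries.

Start by reducing the alignment differences. Extract read pairs from the KIR region, all chromosome 19 alt and unplaced contigs carrying KIR sequence, and the unmapped reads, then realign to one KIR reference with a pinned IPD-KIR release. Their aligner still decides which reads you extract, so even supposedly equivalent pipelines may give you different input. Check headers automatically for build, contig names, aligner, version and options. A broad extraction may be enough for copy number, but test it for each new source or pipeline change: remap a few samples from the complete reads to the whole genome with your own pipeline, extract again, and compare depths and calls. If they differ, remap all of that source's samples before extraction, using raw FASTQs or the whole BAMs collated by name and converted.

Next, normalize each gene's depth to KIR3DL3, which is almost always present in two copies, and cross-check against GC-matched diploid regions elsewhere. Avoid KIR2DL4 and KIR3DP1 as anchors, since they vary on structural haplotypes. Fit a mixture model per gene with evenly spaced integer clusters, trained on your reviewed batches, and allow only a small scale adjustment per batch. This keeps small batches stable.

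As starting rules, accept calls with a posterior above 0.95 and flag genomes below about 20x. Also flag unusual haplotypes: KIR2DL2 plus KIR2DL3 usually totals two, as does KIR3DL1 plus KIR3DS1, and KIR2DL4 normally tracks KIR3DP1. Review those exceptions rather than forcing them to fit, because real deletions and duplications break the rules.

Before switching, hold out one or two old batches and confirm that the pipeline reproduces your manual calls. Then freeze it in a container, with a report that plots each new batch over the historical clusters. Ask collaborators for PCR-free libraries and, where possible, a shared reference sample.

If you'd rather not maintain your own caller, try Geny or Graph-KIR on those same batches. PING is good when you also need alleles, though its copy thresholds may still need attention. Save qPCR or ddPCR for the few important samples that stay ambiguous.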